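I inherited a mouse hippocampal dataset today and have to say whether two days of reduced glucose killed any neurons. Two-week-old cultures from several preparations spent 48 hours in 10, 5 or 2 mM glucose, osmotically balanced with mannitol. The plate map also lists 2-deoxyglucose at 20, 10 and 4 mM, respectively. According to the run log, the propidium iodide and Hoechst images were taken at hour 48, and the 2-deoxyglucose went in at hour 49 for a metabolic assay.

Those pairings would worry me if the neurons had lived in them for a day or more. Under prolonged inhibition, lower glucose can mean more death despite an unchanged ratio. But these images were taken before any inhibitor went in, so it cannot have affected the counts. This is an ordinary comparison of glucose concentrations.

I will divide propidium iodide-positive nuclei by Hoechst-positive nuclei, average wells within each preparation, and compare the lower glucose groups with 10 mM. The question needs no extra titration of the mixtures.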